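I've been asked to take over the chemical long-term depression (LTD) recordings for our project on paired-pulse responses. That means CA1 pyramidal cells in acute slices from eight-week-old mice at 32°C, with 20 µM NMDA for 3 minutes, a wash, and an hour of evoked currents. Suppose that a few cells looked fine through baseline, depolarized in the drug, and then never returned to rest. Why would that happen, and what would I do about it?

It wouldn't be a freak event. People who run this preparation know that even this small exposure can depolarize some neurons irreversibly. I can't just cross those off, or my paired-pulse results may describe only resistant cells.

The reason is unsettled. NMDA receptors might stay active after the pulse, though nobody has tested that. Or the pulse itself might overload cells already weakened by slicing or patching, in which case slice quality and dose would count for more than how I end the application.

Here is what I'll set up. All my artificial cerebrospinal fluid gets 1.3 mM MgCl₂, up from 1.0 mM, plus 1 mM sodium ascorbate, since experience says cells do better that way. I'll take a baseline, give the 3 minutes of NMDA, switch directly to 100 µM APV for 5 minutes, and then go back to normal solution. Controls get APV alone with identical timing. Every lost cell goes in the notebook under its group, because this recipe has no side-by-side record against washing for survival or LTD size.

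Blocking the receptors at that point doesn't abolish LTD. I should see strong depolarization, a few minutes of spikes, recovery, and currents about 30% down after an hour.

If the group wants to keep the old wash, I'll first interleave it with sham solution switches in current clamp, about ten cells each, one per slice. A failure is a cell lost, or still more than 10 mV above baseline after 20 minutes of washout. Extra failures with NMDA would show that we have the problem without telling me why, and I'd adopt the recipe and recheck recovery and LTD. Frequent failures in both groups would mean fixing my slices or recordings and repeating. If both recover, we can keep washing and keep counting, since a small pilot misses rare failures.

Otherwise I'll start with APV, and if cells still fail, I'll trim the pulse and confirm that LTD remains.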